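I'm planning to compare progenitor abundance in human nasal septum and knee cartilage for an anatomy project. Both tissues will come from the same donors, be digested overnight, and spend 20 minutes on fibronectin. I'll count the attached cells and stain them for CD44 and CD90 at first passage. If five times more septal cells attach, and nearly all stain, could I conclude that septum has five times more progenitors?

Best answer: Donor differences would be the usual objection, but your paired samples take care of that. Look instead at counting a cell type through traits that it doesn't own. Such a count includes all the other cells with those traits, so it can change severalfold while the cell type's abundance stays put.

Fibronectin holds non-progenitors too, and culture alone can make most septal cells positive for CD44 and CD90. Your two measurements could agree and still grossly overstate the progenitor pool.

You could conclude only that more septal cells attach quickly. About half can do so, far above the roughly 10% for articular cartilage or a progenitor frequency near 1%. After expansion they can look like unattached and unsorted cells in markers and growth, with no demonstrated matrix advantage over unsorted cells. Reports vary between labs, so test this in your own donors.

Keep all three populations and stain them fresh as well as cultured. At matched passage, compare matrix, collagens I and II, and bone, fat and cartilage differentiation, because findings disagree on collagen and on whether unattached cells are multipotent. For abundance, plate known numbers of unsorted cells from each tissue at low density and count the clones that sustain proliferation.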